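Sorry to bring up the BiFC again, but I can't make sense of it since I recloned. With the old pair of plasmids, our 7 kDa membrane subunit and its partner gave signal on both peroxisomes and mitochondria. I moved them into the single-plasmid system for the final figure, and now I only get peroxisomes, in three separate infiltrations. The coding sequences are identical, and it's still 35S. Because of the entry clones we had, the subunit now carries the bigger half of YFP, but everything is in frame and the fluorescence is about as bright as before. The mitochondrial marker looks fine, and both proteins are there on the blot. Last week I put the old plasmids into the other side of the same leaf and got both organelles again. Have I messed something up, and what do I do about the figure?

I doubt you've messed anything up, and your same-leaf comparison points to the constructs. My best bet is the fragment swap, since reciprocal pairings can both fluoresce well yet label different organelles. The larger YFP half is about 18 kDa, roughly twice the smaller one, and could hinder a 7 kDa subunit's mitochondrial targeting, insertion or assembly while sparing the peroxisomal pool.

Compare the maps too, because a tag that changed ends or a shorter linker could do the same. A changed expression ratio is less likely.

- For the quickest test, use any existing clones to pair the swapped fusions on separate plasmids. Tag size is an imperfect guide, so image both pairings side by side against each marker. Losing mitochondria again implicates the fusions.
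- For the likely fix, rebuild the single plasmid with the original halves, ends and linkers, and infiltrate it beside the old pair. Also try the larger half on the subunit's other end, if topology lets the halves meet. Regaining mitochondria that way suggests a masked targeting signal.
- If mitochondria don't return, dilute the old pair to OD600 0.3, 0.1 and 0.05 and compare protein levels by blot. Signal only at high expression could be nonspecific, since BiFC traps chance encounters.

For the figure, use the rebuilt plasmid if it restores both signals. If time is short, the old pair is fine, with both organelle markers and a noninteracting control in the same membranes. Report the swapped arrangement in the supplement, and don't present the interaction as peroxisome-specific. If the mitochondrial pool is central to the paper, support it by fractionation and co-IP with a small epitope tag.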